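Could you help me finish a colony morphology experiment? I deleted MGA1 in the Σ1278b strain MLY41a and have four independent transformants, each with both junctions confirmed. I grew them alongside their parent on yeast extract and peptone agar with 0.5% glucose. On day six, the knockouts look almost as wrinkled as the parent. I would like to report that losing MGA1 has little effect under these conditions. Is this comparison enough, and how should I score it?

Yes, your comparison is the right one. A parental control becomes misleading when the parent carries a mutation that interacts with the deletion. That happens in MLY40α, where a RIM15 stop allele, 1216G>T, does little by itself but makes mga1Δ and tpk2Δ colonies much smoother. You started from MLY41a, the partner with intact RIM15, so your strains are true single mutants. They also share their control's mating type, which removes the lineage's mild MATα effect from consideration.

I would finish the work as follows.

1. Replate the parent and all four transformants on one batch of your medium, with similar spacing between colonies.
2. Photograph several colonies of each on day six.
3. Have a colleague score coded images on a scale chosen beforehand.
4. Show each transformant's scores beside the parent's.

If the pattern holds, report that deleting MGA1 has little effect on colony structure in MLY41a on this medium, noting that visual scores can miss subtle changes. You do not need to rebuild or cross anything.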